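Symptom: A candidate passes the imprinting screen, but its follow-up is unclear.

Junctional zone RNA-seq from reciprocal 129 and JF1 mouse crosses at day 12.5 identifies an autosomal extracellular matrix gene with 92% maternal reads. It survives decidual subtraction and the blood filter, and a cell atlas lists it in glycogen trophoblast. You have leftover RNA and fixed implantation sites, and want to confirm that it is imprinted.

Explanation: Maternal cells lining the invasion front travel with the junctional zone. Because they are scarce in whole decidua, subtraction can miss their genes while balancing the rest of the genome. Passing the filters does not make this source unlikely. Neither does the atlas entry, since cells on both sides often express the same gene.

Action: Start with the fixed tissue, because retesting the leftover RNA would only measure the same mixture.

1. Perform RNA in situ hybridization across the decidual border, with markers that separate trophoblast from maternal cells.
2. If the bordering maternal cells express the gene, treat the 92% as uninterpretable. A biallelic gene reads (1 + f)/2 maternal when they supply a fraction f of its transcripts, and f can be large even when the cells are few.
3. Test both cross directions using trophoblast cultures or allele-resolved cells with confirmed hybrid genotypes.

Pending that result, keep the gene off your imprinted list. State that interface cells or imprinting could explain the tissue's bias, and that allele preference in trophoblast has not been established.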